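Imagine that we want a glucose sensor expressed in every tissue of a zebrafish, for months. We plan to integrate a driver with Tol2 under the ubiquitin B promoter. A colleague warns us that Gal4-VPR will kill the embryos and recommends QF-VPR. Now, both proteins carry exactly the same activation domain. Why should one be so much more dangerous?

We can answer only part of that. The expressed protein does the killing, and the difference depends on which DNA-binding domain carries VPR, but what makes the Gal4 version harsher remains a puzzle.

The outcome itself is clear. Fifteen picograms of Gal4-VPR plasmid leaves essentially no embryos alive by day five, however many you inject. Most live with QF-VPR, and early activation is similar. So for our sensor we choose QF-VPR, avoid the high doses at which it also hurts, and confirm that each stable line is bright enough.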